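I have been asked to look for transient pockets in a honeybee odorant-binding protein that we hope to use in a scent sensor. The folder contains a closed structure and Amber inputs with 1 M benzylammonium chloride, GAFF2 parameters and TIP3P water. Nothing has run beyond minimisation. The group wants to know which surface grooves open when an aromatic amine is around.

Pocket maps come from individual probes repeatedly visiting the surface, so what counts is the free concentration. I could trust the positive charges to keep my probes apart, but at 1 M the screening length is only about 3 Å. The rings may stack, leaving grooves shut for lack of visitors.

I'll run the inputs briefly as they stand, then calculate cluster sizes and the radial distribution between ring centres. A tall peak at 3.5–6 Å with lasting stacks will mean I need a correction.

In that case, I'll fix an uncharged dummy atom in the middle of each ring, with dummy–dummy Lennard-Jones values of Rmin = 12 Å (entered as Rmin/2 = 6 Å) and ε = 0.0001 kcal/mol. I must zero all its other pairings with ParmEd's changeLJPair, or it will push away water and protein too.

Those values rest only on protonated isoindoline, so I'll verify that my peak vanishes and the curve settles near one. Then I can drop the mixing period and map the grooves.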